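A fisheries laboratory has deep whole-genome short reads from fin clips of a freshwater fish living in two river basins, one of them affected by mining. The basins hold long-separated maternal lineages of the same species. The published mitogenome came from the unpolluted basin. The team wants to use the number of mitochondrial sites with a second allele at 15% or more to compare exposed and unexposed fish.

Suppose a position receives M mitochondrial reads and N reads from nuclear copies carrying another base. If mapping retains fractions r and s of these, the second allele's share is f = sN / (rM + sN).

Where a fish differs sharply from the reference, r can fall while s stays high, pushing f past 0.15. Deeper sequencing multiplies M and N equally and leaves f unchanged. Stricter mapping quality may lower r further. Because r depends on local differences, low average divergence is no safeguard. This mechanism is plausible but untested. It predicts extra calls in the mining basin's lineage even if pollution does nothing.

The remedy is to restore r by matching references to lineages. Assign all fish using a coding-region tree, and choose a complete, intact mitogenome near each lineage's root. Map every fish to both separately with identical settings, and check by rank test whether each lineage scores higher on the other's reference. Count, filter and compare using only matched alignments. Surviving calls may still include nuclear copies or contamination.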